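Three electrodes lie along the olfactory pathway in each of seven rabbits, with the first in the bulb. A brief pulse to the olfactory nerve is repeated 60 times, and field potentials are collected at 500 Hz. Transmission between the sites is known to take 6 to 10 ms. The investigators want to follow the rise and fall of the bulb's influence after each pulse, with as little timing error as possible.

Ordinarily all trials share one model, which can overfit when kilohertz sampling combines many lags with adaptation constants near 0.02. Here, 10 ms at 500 Hz requires just five lags, so the ordinary construction holds.

Each voltage vector reflects delayed inputs plus noise, giving x(t) = Σ_r A_r(t)x(t−r) + e(t), for r from 1 to 5. Identical pulses justify shared coefficients, so the 60 trials stack into one observation equation. Letting those coefficients follow a random walk leads to the joint General Linear Kalman Filter. Start both its constants at 0.02.

Moving the lagged terms left and transforming to frequency gives A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/500). Row k describes inputs to site k, so source j's share is |A_kj|² / Σ_m |A_km|², its squared partial directed coherence. Averaging over the chosen band and summing over both recipients traces the bulb's outflow.

Check that its peak latency is plausible and that its lead over the runner-up has a 95% bootstrap interval above zero across rabbits. The settings are provisional, so try neighboring values too.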